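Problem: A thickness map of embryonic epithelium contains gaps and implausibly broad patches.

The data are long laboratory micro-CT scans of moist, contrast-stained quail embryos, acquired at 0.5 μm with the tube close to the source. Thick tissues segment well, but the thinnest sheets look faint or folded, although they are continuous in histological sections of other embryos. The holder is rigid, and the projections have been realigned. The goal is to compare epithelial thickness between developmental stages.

Scan a fresh specimen with several snug layers of reflective Mylar around its tube. Radiant heat during a long, close scan is a plausible cause of these defects, because it can soften edges and collapse thin sheets. The film turns that heat away while passing most X-rays. Extra settling time leaves the heating in place, and neither realignment nor gap filling recovers the shape of deformed tissue.

Set the embryo in just-melted cocoa butter in a straw roughly 4 mm across. Cover its position with the film, fasten the film beyond the imaged region, and confirm that the mount turns freely. After equilibration, take two projections at one angle, several minutes apart. If they show movement, add layers or back away from the source.

Rebuild the map from a simple intensity segmentation. The butter's crystallinity does not call for a texture filter, since it looks uniform even at 0.5 μm. Verify the sheets histologically, and remember that preparation can shrink them.

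How much the film helps is uncertain. To find out locally, image one spare with it and afterwards without it.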